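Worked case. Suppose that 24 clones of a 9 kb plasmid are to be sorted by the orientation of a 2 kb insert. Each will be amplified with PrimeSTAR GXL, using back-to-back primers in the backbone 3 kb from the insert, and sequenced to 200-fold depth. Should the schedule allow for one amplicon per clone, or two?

Polymerase errors are the familiar worry, but scattered miscalls cannot reverse an insert in a 200-fold consensus.

Notice instead that the primers sit on the molecule being read. Primers become part of their product, so the reads report oligo sequence wherever they bind. Here about 50 bases will be overwritten. That can mislead only if the answer depends on those bases, and both insert junctions lie kilobases away.

If every base mattered, one would use inward-facing primers spanning about 130 bp. For unknown reasons, GXL then yields the whole circle plus that overlap alongside the short product, with an internal copy of each primer site. Those copies would add nothing to an orientation call. Keep the back-to-back pair, schedule one amplicon per clone, and sort the clones by the reads that cross the two junctions.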